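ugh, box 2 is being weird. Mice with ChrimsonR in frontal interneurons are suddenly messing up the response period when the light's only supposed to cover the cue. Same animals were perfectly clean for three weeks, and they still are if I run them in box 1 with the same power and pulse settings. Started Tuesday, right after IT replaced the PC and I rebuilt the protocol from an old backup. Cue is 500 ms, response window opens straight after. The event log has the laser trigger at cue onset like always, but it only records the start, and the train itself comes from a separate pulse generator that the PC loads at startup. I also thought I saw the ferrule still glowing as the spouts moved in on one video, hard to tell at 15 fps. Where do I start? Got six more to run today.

Start with the pulse generator in box 2. My bet is that the old backup loads a longer train, so the light starts on time and runs into the response window. Your log wouldn't show that, and it fits the glowing ferrule.

With no mouse connected, restart the software and run a few trials with the generator output and cue signal on a scope or spare DAQ channels. A photodiode at the fiber tip is even better. Failing that, film the tip and spouts in phone slow motion. The light should be off by 500 ms.

If the train is too long, copy box 1's configuration and compare duration, pulse count, repeats and any ramp down. Fix the file loaded at startup, then restart to check that it sticks. If the train is the right length but late, look for an onset delay or latency from the new PC. If the light timing is right, check whether the restored protocol shortens the cue or brings the spouts in early.

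Give it twenty minutes. If the timing and tip power match box 1, run your six. Otherwise, put them through box 1 today.

Save the faulty configuration before overwriting it, and flag all box 2 sessions since Tuesday. Recording the generator output on a spare input will catch this next time.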